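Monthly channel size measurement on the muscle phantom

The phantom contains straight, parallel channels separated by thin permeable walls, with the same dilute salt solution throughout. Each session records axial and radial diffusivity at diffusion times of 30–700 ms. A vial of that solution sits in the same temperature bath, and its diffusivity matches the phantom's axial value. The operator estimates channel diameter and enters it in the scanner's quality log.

In muscle, fixing the barrier model's free diffusivity, D0, to axial diffusivity probably sets it too high, reducing diameter and raising permeability. Tissue therefore calls for calibration from regional radial fits. Here the vial measures the free liquid directly and agrees with the axial reading, so the ordinary substitution is correct.

1. Record the bath temperature, because the liquid's diffusivity changes with it and sessions must be comparable.
2. Draw a region well inside the channel bundle, so that surrounding liquid does not contaminate the measurement.
3. Fix D0 to this session's mean axial diffusivity, unscaled. A tissue factor of 0.9 would put it below the measured value and make the channels appear too wide.
4. Fit membrane time scale τ and membrane density ζ to the region's mean radial curve. Averaging helps because these parameters are hard to separate in noisy data.
5. Calculate diameter as 2√(D0·τ)/ζ and log it with D0. Compare it with the specification and earlier entries, since a change may indicate scanner drift or phantom aging.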